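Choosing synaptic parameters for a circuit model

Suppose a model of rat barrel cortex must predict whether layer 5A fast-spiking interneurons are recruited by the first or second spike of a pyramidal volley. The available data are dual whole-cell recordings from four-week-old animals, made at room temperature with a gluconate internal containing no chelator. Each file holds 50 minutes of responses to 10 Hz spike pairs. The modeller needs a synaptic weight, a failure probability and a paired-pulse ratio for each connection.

Averaging each whole file would make the model synapses too strong, too reliable and too prone to depression, favouring recruitment by the first spike. At this connection, whole-cell dialysis of the pyramidal cell appears to raise release probability even without added chelator. Expect the first EPSP to nearly double over 20–30 minutes, while mild facilitation can turn into mild depression. Obtain the parameters as follows.

First, recover both break-in times for every pair. A pyramidal cell held during a long search for partners may have passed its early window before the file began.

Second, chart the drift in untreated recordings, using spike pairs delivered every 7–10 seconds. Average first EPSPs in five-sweep bins and divide by the mean of the last ten minutes. Treat each age and connection type separately, because the corresponding layer 2/3 synapse is stable under the same conditions.

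Third, compare the first and last ten minutes within pairs. Calculate the failure fraction and the paired-pulse ratio, which is mean EPSP2 divided by mean EPSP1. Growth accompanied by a fall in both suggests increased release. Initially unreliable pairs show the change in failures best.

Fourth, establish which cell is responsible. Postsynaptic polyamine washout enlarges responses at related synapses, but that does not make it the cause here. Keep an interneuron for at least 45 minutes and patch a new connected pyramidal cell. In other recordings, keep the pyramidal cell and change the interneuron. In layer 5A, only a new pyramidal cell should restart the growth. This is worth confirming, since the evidence is sparse and the responsible factor is unknown.

Fifth, align the data to the responsible cell's break-in and discard recordings whose access resistance changes by over 15%. Any added drug experiment needs 30 minutes of presynaptic dialysis followed by 50–100 flat baseline sweeps.

Finally, derive separate early and plateau parameter sets. Build the model on the early set, which is probably closer to the intact synapse, and report whether the predicted recruitment changes with the plateau set.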